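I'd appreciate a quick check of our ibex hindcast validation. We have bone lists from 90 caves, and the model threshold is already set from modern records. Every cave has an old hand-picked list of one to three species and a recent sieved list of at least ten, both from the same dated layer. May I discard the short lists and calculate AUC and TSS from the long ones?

Yes, go ahead. Discarding species-poor records can depress specificity, TSS and AUC when it removes sites lying mainly in predicted-unsuitable areas. Here every cave and dated layer stays in the test through its sieved list, so the predictions being tested are identical. You are simply improving the evidence on whether ibex was there.

Score each cave once from its long list. Calculate AUC from the continuous predictions, and TSS as sensitivity plus specificity minus one at your existing threshold. Bear in mind that even sieving can miss a species.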